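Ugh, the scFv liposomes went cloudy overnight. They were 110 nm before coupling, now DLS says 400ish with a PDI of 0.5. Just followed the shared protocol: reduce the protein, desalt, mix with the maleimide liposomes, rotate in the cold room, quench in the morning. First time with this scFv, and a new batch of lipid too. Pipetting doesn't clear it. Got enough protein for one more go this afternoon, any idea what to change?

My best bet is that the scFv is bridging liposomes, either because reduction opened its internal disulfides or because it self-associates when crowded. This afternoon, reduce gently, use less protein and quench after two hours. First, spend half an hour separating these causes.

1. Over-reduction gives each scFv several attachment points. Use about two equivalents of TCEP for 20 to 30 minutes at room temperature, then desalt. If you can spare some, Ellman's assay should show about one thiol per protein, assuming a single cysteine tag. Substantially more means you should reduce less.

2. The scFv may be sticky or unstable. Spin it at top speed for ten minutes after desalting and compare A280 before and after. A pellet or marked loss implicates the protein, although soluble dimers will escape this check. Use only the supernatant, at a third of yesterday's protein-to-lipid ratio, and keep the pH away from its pI if possible.

3. The new lipid may be responsible. Run DLS now on leftover uncoupled liposomes, both as stored and in coupling buffer. If they are still near 110 nm, this is less likely. If they have grown, remake them with the old lot. Also check that the recipe has around 5 mol% total PEG lipid, with only about 1 mol% carrying maleimide.

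Then commit just a fifth of your protein to a pilot at pH 6.5 to 7.0, with half yesterday's lipid concentration and a no-protein control alongside. Leave both standing at room temperature, since tumbling with an air bubble can aggregate scFvs. If after 30 minutes the size is within about 20 nm of the start and PDI is below 0.2, couple the rest. Quench with 1 to 2 mM cysteine and remove free protein today.

If the pilot clouds, save the remainder for coupling to maleimide-PEG-lipid micelles and post-insertion at low density. Don't bother sonicating yesterday's batch, as it is unlikely to give trustworthy material.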